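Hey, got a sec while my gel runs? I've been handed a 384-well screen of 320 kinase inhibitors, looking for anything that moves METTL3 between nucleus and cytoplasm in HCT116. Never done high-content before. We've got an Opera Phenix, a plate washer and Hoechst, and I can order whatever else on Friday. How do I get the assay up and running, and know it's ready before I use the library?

Sure. I'd run fixed-cell immunofluorescence and allow three or four weeks for setup. The hard part is the positive control, since there's no standard compound for moving METTL3.

1. On Friday, order Proteintech 15073-1-AP for METTL3. Avoid Abcam ab195352, which passes knockdown validation but barely stains the cytoplasmic pool, so you could miss hits. Add coated, black optical-bottom 384-well plates, an Alexa 488 secondary, a far-red whole-cell stain, formaldehyde, aspirin, nicotinamide, transfection reagent, and METTL3, WTAP and control siRNAs. Candidate positive controls are WTAP knockdown and 24 hours of 5 mM aspirin plus 3 mM nicotinamide, but both need testing in your cells by staining and fractionation.
2. Seed 1,000 to 4,000 cells per well in 40 µl, aiming for 60% confluence at fixation, because crowded HCT116 segment badly. Rest plates for 30 minutes at room temperature to reduce edge effects.
3. Add formaldehyde directly to 4% for 15 minutes, permeabilize in 0.1% Triton and block in 3% BSA. Titrate primary from 1:100 to 1:2000, choosing the best separation from METTL3 knockdown in both compartments. Keep the washer slow and its pins high, as these cells lift.
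4. Image confocally with the 40x water objective, collecting at least 500 cells per well. In Harmony, define nuclei and a narrow cytoplasmic ring, exclude mitotic and dying cells, and export the median ratio, both intensities and cell count.
5. Run a DMSO-only plate, then control plates on three days. You're ready when the positive control raises cytoplasmic intensity, the ratio's CV is below about 10%, there are no strong positional patterns and Z′ is consistently around 0.4 or better. If only fractionation shows the shift, suspect the antibody. If nothing moves METTL3 by either method, validate the workflow with TNF and p65 staining, check cytoplasmic detection against tagged METTL3, and screen against DMSO variation.
6. Screen in duplicate at 1 and 10 µM for about four to six hours, which limits toxicity and cell cycle effects. Match DMSO throughout, ideally at 0.1%. The library leaves 64 wells for controls, so give at least half to DMSO.

Call hits beyond three robust standard deviations in both replicates, then look at their images, since rounding and fluorescent compounds can both fake translocation. Confirm the survivors with a dose response and an unrelated inhibitor of the same kinase.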